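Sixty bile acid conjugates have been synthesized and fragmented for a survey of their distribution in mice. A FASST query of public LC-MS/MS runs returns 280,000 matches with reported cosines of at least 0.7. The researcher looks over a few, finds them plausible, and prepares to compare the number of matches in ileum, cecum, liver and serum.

Question 1. Are these matches ready to count?

No, they are only candidates. FASST scores simplified spectra, and most hits may fail once omitted peaks return. Inspecting a few cannot remove those failures.

Question 2. What makes them countable?

Retrieve and rescore every raw spectrum. Pair fragments one-to-one within 0.02 Da, sum the paired intensity products, and divide by √(Σa² × Σb²), using consistently scaled intensities a and b. Require a cosine above 0.7 and at least three pairs.

Question 3. Which peaks belong in that denominator?

All of them belong, so that unexplained fragments lower the score.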